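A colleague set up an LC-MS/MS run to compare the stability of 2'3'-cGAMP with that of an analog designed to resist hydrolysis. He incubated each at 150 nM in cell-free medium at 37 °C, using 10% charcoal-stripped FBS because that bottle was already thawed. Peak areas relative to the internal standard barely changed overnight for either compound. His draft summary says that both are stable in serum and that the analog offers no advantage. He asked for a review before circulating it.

Serum that has been charcoal-stripped can lack the ENPP1 activity that breaks down cGAMP in untreated serum. A flat time course is therefore unsurprising, whichever instrument reads it. He treated the two sera as interchangeable, which is understandable because charcoal leaves most protein behind, but his incubation probably never challenged either compound with active enzyme.

He should repeat it in three media, containing stripped FBS, untreated FBS, or untreated FBS given an ENPP1 inhibitor 30 minutes beforehand. For each, he should quench aliquots at zero and about 20 hours and divide the final concentration by the initial one. The calibration must cover the full input after sample preparation, since natural cGAMP should largely persist in the stripped and inhibited media. Untreated serum is where it should fall and where the analog could show an advantage.

That comparison also checks his bottle, which matters because the lack of activity is reported for one commercial product and remains unexplained. For now, his summary should claim stability only in the medium tested, with no extension to ordinary serum or blood.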